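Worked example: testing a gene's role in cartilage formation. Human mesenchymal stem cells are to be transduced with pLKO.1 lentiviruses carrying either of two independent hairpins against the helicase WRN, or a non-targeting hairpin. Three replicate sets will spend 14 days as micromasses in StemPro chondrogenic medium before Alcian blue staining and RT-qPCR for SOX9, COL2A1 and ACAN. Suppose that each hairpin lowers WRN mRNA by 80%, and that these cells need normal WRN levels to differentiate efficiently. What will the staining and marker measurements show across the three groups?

Let's start with what this assay needs from its cells. Micromass culture grew out of work on embryonic limb mesenchyme, and it relies on densely packed cells that can condense, switch on SOX9 and lay down sulfated matrix for Alcian blue to bind. Adult human mesenchymal stem cells need more inductive help, but StemPro chondrogenic medium is made for them, and 14 days is normally enough to see matrix and marker induction. COL2A1 may still be climbing, but our control should give us a signal to lose. The pLKO.1 vector integrates, so the knockdown should last through the culture.

Now we might wonder whether the related helicase BLM also changes and causes the defect. For that to mislead us, two independent hairpins would both have to silence BLM directly and substantially. Hairpins recognise nucleotide sequence, and belonging to the same protein family makes such a double match hardly more likely. If BLM instead shifts because WRN has fallen, that is a downstream consequence of WRN loss, and our conclusion holds.

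We should also ask whether the cells can still reach the density that condensation requires, since WRN loss can slow growth and promote senescence. We would need substantial cell loss for that alone to explain the result. Here we set the density by seeding equal numbers of viable cells, micromasses proliferate little, and our qPCR is normalised to reference genes. Fewer cells could exaggerate the staining difference somewhat, but are unlikely to account for the whole pattern.

So we expect the non-targeting micromasses to stain strongly blue and show the highest SOX9, COL2A1 and ACAN expression. Both WRN hairpin groups should stain more weakly and express less of all three markers, to broadly similar degrees. Differentiation should be impaired without necessarily being abolished, and the reductions need not match the 80% fall in WRN mRNA.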